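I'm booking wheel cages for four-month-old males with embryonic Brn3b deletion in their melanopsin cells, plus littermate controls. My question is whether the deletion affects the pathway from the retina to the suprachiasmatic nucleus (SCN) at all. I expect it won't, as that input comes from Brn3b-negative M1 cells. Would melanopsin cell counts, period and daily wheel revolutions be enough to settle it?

Measure how well the mice entrain, and add the size of the SCN-projecting cells to your anatomy. Your three readouts could all look normal in an altered pathway. This deletion leaves melanopsin cell numbers intact while shrinking the somas and arbors of those supposedly negative cells. The males stay entrained, but with lower amplitude, more activity during the light phase, and earlier, less regular onsets.

One suitable schedule is three weeks of wheel running under a 12:12 cycle at 100 lux. From the final eight days, calculate each animal's circadian amplitude, the fraction of its running done in the light, its mean onset relative to lights-off, and the standard deviation of its onsets.

Afterward, label the cells retrogradely from the SCN, count them, and trace them at equivalent retinal locations in both genotypes. To check their Brn3b expression, hybridize control and confirmed knockout retinas together and compare the signal cell by cell.

Book the cages for the full three weeks, and make entrainment quality and M1 size your primary outcomes.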